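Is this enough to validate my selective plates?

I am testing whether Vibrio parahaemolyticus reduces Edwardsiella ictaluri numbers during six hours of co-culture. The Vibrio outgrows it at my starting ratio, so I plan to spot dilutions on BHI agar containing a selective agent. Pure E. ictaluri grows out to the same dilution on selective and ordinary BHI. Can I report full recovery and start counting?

Reporting full recovery could be wrong, because both media may be failing together. E. ictaluri sometimes produces patches instead of individual colonies even on ordinary BHI, so matching that medium proves little.

Bovine liver catalase restores isolated colonies. Mix it into autoclaved agar at 45–50 °C to give 100 U/mL, and use it in every counting plate, controls included. Then calculate recovery as the count on selective catalase agar divided by the count on nonselective catalase agar.

This rests on experience with a single strain, so include an unsupplemented plate to see how yours behaves.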